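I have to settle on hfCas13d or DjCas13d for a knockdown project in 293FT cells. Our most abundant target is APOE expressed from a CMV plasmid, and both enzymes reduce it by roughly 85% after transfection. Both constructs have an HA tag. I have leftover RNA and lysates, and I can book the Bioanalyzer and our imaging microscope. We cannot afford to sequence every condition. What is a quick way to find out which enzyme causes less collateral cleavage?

Decide by how much of an untargeted fluorescent reporter survives when each enzyme engages APOE.

Leave the Bioanalyzer out of the decision, even as a preliminary filter. The two fragments that appear below 28S may reflect a substrate preference of the CasRx family. Its derivative hfCas13d occasionally makes them despite being relatively clean, whereas DjCas13d can disturb hundreds of genes with its rRNA intact. A rule that rejects any enzyme showing fragments could throw out the better one. Guide-dependent loss of the HA band also tracks transcriptome damage poorly.

1. Put both enzymes in an identical backbone with mCherry, either behind a 2A peptide or in its own cassette.
2. Use the same APOE spacer and the same non-targeting spacer for both, each with that ortholog's direct repeat.
3. Transfect four wells for each of the four combinations, including the APOE plasmid throughout. Keep untransfected wells for background.
4. At 48 hours, image at a fixed, unsaturated exposure, then harvest to confirm that knockdown is still comparable.
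5. Subtract background and calculate retention as targeting-guide mCherry divided by the same enzyme's non-targeting mCherry.
6. Choose the retention nearest one. Run a two-way ANOVA and use the enzyme-by-guide interaction to judge whether the gap exceeds well-to-well variation.
7. Blot HA in non-targeting wells, because equal DNA can yield considerably more hfCas13d protein. If the dirtier enzyme is the scarcer one, overexpression cannot explain its damage. Otherwise, reduce its plasmid, add filler DNA and repeat.
8. If retention ties or much depends on the choice, sequence just these four conditions in triplicate. Against each enzyme's own control, count genes moving in either direction by at least 1.4-fold at adjusted p below 0.1.

I expect hfCas13d to win, though it may still dim mCherry. That expectation rests on few targets and cell lines, so let your own measurements decide.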